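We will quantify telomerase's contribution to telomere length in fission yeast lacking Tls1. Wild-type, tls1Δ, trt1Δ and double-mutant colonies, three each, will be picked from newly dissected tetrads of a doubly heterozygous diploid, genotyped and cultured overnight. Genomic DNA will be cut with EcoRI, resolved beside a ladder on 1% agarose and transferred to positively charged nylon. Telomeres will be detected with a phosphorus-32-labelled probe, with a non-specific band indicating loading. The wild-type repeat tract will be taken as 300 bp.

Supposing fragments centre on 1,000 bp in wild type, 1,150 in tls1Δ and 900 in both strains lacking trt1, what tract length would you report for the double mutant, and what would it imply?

I'll start with the telomeres in the diploid. It has a working copy of each gene, so all four spore types should inherit roughly wild-type tracts. After germination, cells lacking Trt1 lose repeats with each division, and a colony plus an overnight culture represents roughly 25 to 35 divisions.

Could those cells already have lost their ends and circularised their chromosomes? At a few base pairs per division, I'd expect roughly 100 bp of erosion, leaving much of the tract intact. Circular survivors generally take over only after considerably longer growth and a crisis. They also lack telomeric repeats, so they would contribute no telomere band. A takeover would show as lost signal relative to the loading band, and a rare survivor would not shift the peak. A 900 bp signal therefore tells me I'm measuring remaining linear ends.

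Next I follow the DNA through extraction, which shouldn't select among such similar ends. EcoRI releases each tract attached to subtelomeric DNA, amounting to 1,000 minus 300, or 700 bp. Could recombination alter that portion? It would have to affect most ends to move the centre, which is unlikely this early. The gel resolves these sizes adequately, and all transfer to and bind charged nylon similarly. Longer tracts can bind more probe, slightly favouring the top of each smear, but hardly enough to hide a 150 bp difference.

I would report about 200 bp for the double mutant, from 900 minus 700. That matches trt1Δ alone, against 300 bp in wild type and 450 bp in tls1Δ. The 150 bp gained on losing Tls1 disappears without Trt1, implying that the elongation requires telomerase and that Tls1 normally restrains it, directly or indirectly. There is no sign of telomerase-independent lengthening at this stage.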